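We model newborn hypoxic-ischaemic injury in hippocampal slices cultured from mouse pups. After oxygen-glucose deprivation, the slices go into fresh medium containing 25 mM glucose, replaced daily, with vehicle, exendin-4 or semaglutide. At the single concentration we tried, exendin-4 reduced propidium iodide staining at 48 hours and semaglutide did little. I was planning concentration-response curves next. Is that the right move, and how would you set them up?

Yes, go ahead with the curves. In living pups with this injury, a semaglutide failure calls for a blood glucose check, because the drug can cause hypoglycaemia that may obscure its benefit. That requires a whole animal. Your slices recover in abundant, regularly replaced glucose, so the concern does not apply.

Prepare fresh stocks and test each peptide at half-log intervals spanning well below and above your current concentration. Use low-binding tubes and hold serum or albumin constant, since semaglutide binds albumin strongly and equal nominal concentrations can give unequal free concentrations.

Include uninjured slices, injured vehicle controls and your working exendin-4 condition in every preparation. Spread each pup's slices across treatments, start all treatments at the same time after deprivation, and quantify staining blind. Count pups or independent preparations as your replicates.

Fit the curves and compare potency and maximum protection. If semaglutide remains flat, measure cAMP shortly after adding it to see whether it is activating the receptor in your medium.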